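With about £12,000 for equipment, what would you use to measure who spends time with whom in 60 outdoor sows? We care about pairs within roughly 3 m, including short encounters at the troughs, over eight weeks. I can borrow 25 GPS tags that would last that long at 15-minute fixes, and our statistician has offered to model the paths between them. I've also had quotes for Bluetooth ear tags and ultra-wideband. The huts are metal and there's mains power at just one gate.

I'd use ultra-wideband tags that range directly to each other and log on board, on all 60 sows. They typically measure distance to within a few tens of centimetres in the open and need no powered anchor network. Aim for ranging every 5 to 10 seconds, with downloads at the powered gate.

Allow roughly £9,500 for 66 tags including spares (about £145 each), leaving £2,500 for attachments and readers. Before committing, trial six for a week against video, checking battery drain, retention and performance at crowded troughs. Eight weeks of battery life is the main hurdle. Metal blocks and reflects signals, so test inside the huts too.

If the quotes or trial rule that out:

- Anchored ultra-wideband around the troughs, on batteries and solar, is better if feeding encounters matter most. Cameras at hut doors can show which marked sows sleep together.
- Bluetooth ear tags on every sow are the cheaper choice for lasting associations, provided they detect each other. Bodies distort signal strength too much for a clean 3 m cutoff, so add trough video.

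I'd borrow the GPS only for paddock use. Its error is as large as your threshold or larger, 25 tags cover just 17% of pairs, and no model can recover brief encounters between 15-minute fixes.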